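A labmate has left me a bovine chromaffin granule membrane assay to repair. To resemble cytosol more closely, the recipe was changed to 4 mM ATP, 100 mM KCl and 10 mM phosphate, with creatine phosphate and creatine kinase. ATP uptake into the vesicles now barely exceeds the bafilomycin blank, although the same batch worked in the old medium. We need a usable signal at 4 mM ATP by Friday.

Most people would first add nigericin or ammonium, reasoning that chloride has traded membrane potential for a pH gradient. I do not expect that to help. Roughly two thirds of the potential signal should persist at this chloride level, even with uptake essentially gone. I will confirm that with oxonol V and concentrate on the anions.

The phosphate must go, since about 3 mM costs half the uptake. I will substitute HEPES adjusted with KOH and use magnesium acetate. Sulfate and phosphoenolpyruvate also inhibit, so neither belongs in the replacement.

Next I will exchange KCl for potassium gluconate to give 0, 2, 5, 10, 15, 20, 30 and 50 mM total chloride, keeping 100 mM as a reference. After subtracting each matched blank, I will take the maximum.

I expect it around 10 to 20 mM, though our batch must settle that. Borrowing 5 mM from a recipe for 1 mM ATP would probably undershoot, because the optimum increases with ATP. Any later change in ATP will need another titration.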